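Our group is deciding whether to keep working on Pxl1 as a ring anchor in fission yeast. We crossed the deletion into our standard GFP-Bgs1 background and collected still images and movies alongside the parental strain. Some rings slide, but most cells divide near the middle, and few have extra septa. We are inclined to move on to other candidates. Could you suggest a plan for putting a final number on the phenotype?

Remeasure the deletion with untagged Bgs1 before you decide anything. GFP-Bgs1 partially suppresses the ring sliding and septation defects of pxl1Δ, so your images probably understate what Pxl1 does. Having the fusion in the parent offers no protection, since it improves the mutant while the parent already divides centrally.

1. Assemble wild type and pxl1Δ, each with and without GFP-Bgs1. Match all other markers and grow independent cultures side by side.
2. Stain all four with Calcofluor White, so that scoring does not depend on a fusion protein.
3. Record cell length L and the distance d between the septum and the closer tip. Plot percent offset, 100 × (L/2 − d)/L, and give the share exceeding 10%. Tally cells with one septum and with several separately.
4. Use the untagged pair for your final number. Expect around three in ten mutant septa beyond the cutoff, against almost none in wild type, and nearly half of mutant cells to be septated.
5. For each defect frequency, compute (tagged mutant − tagged control) − (untagged mutant − untagged control), with a confidence interval across replicates. A value below zero means that the tag masks the defect, and one above zero means that it worsens it. Evidence for rescue is limited to one construct, so yours may differ.
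6. Verify that rings slide by imaging a ring marker roughly every three minutes from spindle appearance, leaving Bgs1 untagged. Ags1-GFP also tracks sliding rings, but compare any marked mutant with the unmarked one. Avoid Cdc15-GFP, which is partly defective and lethal with pxl1Δ.

Even the untagged result misses overlapping functions, since depleting Bgs1 in the deletion blocks septum formation. For now, record that Pxl1 contributes and that your GFP-Bgs1 estimate is probably low. Check your other candidates in the same way, because this fusion reportedly also partly rescues an rng2 mutant.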